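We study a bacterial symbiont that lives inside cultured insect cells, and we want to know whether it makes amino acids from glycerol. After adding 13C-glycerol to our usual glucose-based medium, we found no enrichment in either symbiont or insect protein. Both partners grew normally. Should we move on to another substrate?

Blank results in both partners can arise when tracer never crosses the host cell, so keep testing glycerol. In Listeria-infected macrophages, even 2.5 mM glucose can eliminate glycerol labelling despite good growth. Whether insect cells behave similarly needs a pilot. Grow yours normally, wash, and supply 20 mM labelled glycerol with and without glucose. Start with about six hours to limit starvation, although slow symbionts may need longer. Check viability and bacterial numbers, then analyse each partner separately. Interpret an unlabelled symbiont only once host labelling shows that the tracer entered.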